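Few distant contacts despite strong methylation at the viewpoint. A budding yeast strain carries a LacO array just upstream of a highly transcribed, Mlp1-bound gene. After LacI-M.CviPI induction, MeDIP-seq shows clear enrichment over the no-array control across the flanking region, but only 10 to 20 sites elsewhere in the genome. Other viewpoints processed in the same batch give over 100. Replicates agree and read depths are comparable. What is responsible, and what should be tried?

My best bet is that the array is too close to the pore attachment site. Anchored chromatin probably moves too little to meet many partners, and flanking methylation only shows that the enzyme is recruited.

1. Move the array roughly 7 to 9 kb from the nearest Mlp1 peak, checking both directions. That spacing is only a starting point, so compare both strains. The current hits may be the closest partners.
2. Compare expression and Mlp1 ChIP-qPCR with the untagged parent. If either has dropped, the array may have disrupted upstream positioning elements, so rebuild on the downstream side.
3. Check for leftover LacI-GFP and size the array by Southern blot. Competition or repeat loss could weaken distant methylation while the flanks still saturate. Remove the GFP or use a full-length clone.
4. Check for a nearby centromere or telomere, which can restrict a locus's partners.

If these checks pass and the more distant insertion gives the same short list, accept it and confirm a pair by imaging.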